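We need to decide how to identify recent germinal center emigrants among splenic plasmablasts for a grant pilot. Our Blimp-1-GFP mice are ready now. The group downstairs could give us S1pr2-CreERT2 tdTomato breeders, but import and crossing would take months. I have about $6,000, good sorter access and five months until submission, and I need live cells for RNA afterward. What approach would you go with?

I'd use the Blimp-1-GFP mice now and infer germinal center origin from BCR mutations. That fits your deadline, provided you call the cells putative emigrants, since GFP reports neither origin nor time of exit.

Immunize four or five mice with 50 to 100 µg NP-KLH in alum intraperitoneally and harvest around day 14, with a day 5 or 6 group as your extrafollicular reference. Index sort live GFP-intermediate CD138+ TACI+ cells into lysis buffer, recording B220, MHC II, IgD, Fas, GL7 and NP binding. Retained B220 and MHC II favor young cells. Conventional plasmablasts may still be largely unmutated, so also collect B220+ IgD-low Fas+ cells that are GFP-bright and GL7-low or negative, since germinal center cells appear to lose GL7 as Blimp-1 rises. Skip GL7-negative GFP-dim cells, which are probably extrafollicular. Include GFP-positive and GFP-negative germinal center cells for comparison.

Make Smart-seq2 cDNA, sequence the heavy chains first, and spend your RNA-seq money on about 200 informative cells. Several mutations, especially with W33L in VH186.2, support germinal center origin, although unmutated cells remain ambiguous. I'd allow roughly $1,500 for mice and sorting, $3,500 for libraries and sequencing, and $1,000 in reserve. Run one test plate first, including the rejected dim cells, since the pattern may vary with antigen and day.

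S1pr2 fate mapping is better for establishing timing, so start the import for the funded work. Also ask whether the group can spare a few experimental adults under their protocol. CD138 and TACI make the Blimp-1 cross unnecessary, so you could give tamoxifen around day 10 and sort tomato-positive plasmablasts three or four days later.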